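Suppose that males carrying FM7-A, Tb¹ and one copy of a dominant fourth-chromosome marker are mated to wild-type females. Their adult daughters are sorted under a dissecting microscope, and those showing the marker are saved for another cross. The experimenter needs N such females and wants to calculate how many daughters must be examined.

Each father's unmarked fourth must carry the essential X tip and rDNA, because FM7-A is an X;4 translocation. Daughters receiving the marker instead have only one X tip. Let t be the marker's share of balancer-bearing sperm and v those daughters' relative survival. Marked and unmarked survivors occur as tv to 1 − t, giving p = tv/(tv + 1 − t). Examine about N/p daughters.

Assuming t = v = 0.5 gives 3N rather than the Mendelian 2N. Since t is unmeasured and could be much lower, estimate p in a pilot and plan from its lower confidence limit.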